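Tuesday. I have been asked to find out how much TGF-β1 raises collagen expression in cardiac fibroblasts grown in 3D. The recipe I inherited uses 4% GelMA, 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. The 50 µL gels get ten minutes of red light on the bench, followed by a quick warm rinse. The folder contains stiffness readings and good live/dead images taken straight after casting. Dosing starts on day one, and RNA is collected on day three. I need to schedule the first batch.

My RNA could end up reflecting injury. Most DMA may still be free when these gels set, and warmth makes it far more toxic, so rinsing quickly won't suffice. Those immediate images would miss delayed death.

I'll cure at 4 °C, wash twice for ten minutes in 3 mL of equally cold medium, replace it, and only then incubate. Chilling can stiffen GelMA, which could itself shift collagen expression, so I'll fix the chilling time and remeasure stiffness. Evidence for this protection is narrow, so I'll check cold tolerance and day-one survival before dosing.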